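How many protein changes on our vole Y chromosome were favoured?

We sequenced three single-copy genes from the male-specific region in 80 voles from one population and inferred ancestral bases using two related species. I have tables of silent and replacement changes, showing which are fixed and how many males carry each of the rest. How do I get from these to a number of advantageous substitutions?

Your tables record the history of chromosomes inherited as single blocks. Whenever a favoured Y spreads, its mildly harmful mutations rise too, passing through high frequency before joining your fixed differences. The customary 15–75% derived-frequency filter removes the sign of this relaxed constraint, so it tends to credit passengers as adaptations.

For any frequency band, define R as replacement polymorphisms/(silent polymorphisms + 1). Your estimate is fixed replacements minus R times fixed silent changes. Report it, with counts, for both 15–75% and all unfixed variants from 15% up.

To choose between them, multiply each carrier number by the number of variants having it. Average these products, including zeros, within the middle (15–75%) and top (above 75%, unfixed) bands, giving WA for replacements and WS for silent changes. Then bootstrap whole haplotypes for these quantities:

- D1 = R(below 15%) − R(middle).
- D2 = WA(middle) − WA(top).
- D3 = 2WA(top) − WA(middle) − WS(top) × R(all).

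Prefer the wider window when D1 is clearly positive and the narrow estimate exceeds zero. Prefer the narrow one when D1 is about zero, D2 negative and D3 positive, because rival beneficial haplotypes are lingering near fixation. Whatever D1 says, strongly negative D2 without positive D3 signals background selection, where both can badly undercount and asymptotic McDonald–Kreitman extrapolation is worth considering.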